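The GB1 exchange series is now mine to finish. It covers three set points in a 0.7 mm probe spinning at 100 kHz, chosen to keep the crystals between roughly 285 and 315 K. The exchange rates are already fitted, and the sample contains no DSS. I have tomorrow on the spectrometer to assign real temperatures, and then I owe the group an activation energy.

A quick KBr T1 run is tempting, but would leave the span provisional. At these temperatures it can come out 1.5 times too large despite matching the set points, costing me a third of the activation energy. T1 and shift temperatures can even differ by around 10 K. The evidence varies by laboratory, so tomorrow must test this probe.

All three points need the protein's gas flows and 100 kHz.

The morning goes to KBr. I'll anchor its shift at a known temperature while spinning slowly, track drift, and obtain kelvin twice, from T = T_ref − (δ − δ_ref)/0.025 and from T1 = 0.0145 + 5330/T² + 1.42×10⁷/T⁴ + 2.48×10⁹/T⁶, using ppm and seconds.

The afternoon goes to the deciding measurement, sealed neat methanol. With Δ as its proton peak spacing in ppm, T = 409.0 − 36.54Δ − 21.85Δ².

I'll accept that scale if a second span falls within 1–2 K, leaving any outlier unaveraged. Failing any agreement, I'll bracket the barrier using each scale. My write-up will list offsets, spans and the unmeasured radiofrequency heating.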